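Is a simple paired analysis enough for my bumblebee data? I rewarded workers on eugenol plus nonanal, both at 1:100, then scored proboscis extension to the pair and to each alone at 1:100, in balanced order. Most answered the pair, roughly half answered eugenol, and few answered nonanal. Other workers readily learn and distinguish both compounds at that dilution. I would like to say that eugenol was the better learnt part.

Yes, it is. You would need to retest around 1:1000 if both compounds had drawn nearly as many responses as the pair, because a yes/no score can saturate and disguise a weak memory. Yours both sit well below the pair and apart from each other, so no ceiling is hiding the order. Your other workers also show that nonanal is detectable. Run Cochran's Q across the three stimuli, then the three pairwise McNemar tests at 0.05/3, and give the proportions. If eugenol significantly exceeds nonanal, make your claim for this particular mixture.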